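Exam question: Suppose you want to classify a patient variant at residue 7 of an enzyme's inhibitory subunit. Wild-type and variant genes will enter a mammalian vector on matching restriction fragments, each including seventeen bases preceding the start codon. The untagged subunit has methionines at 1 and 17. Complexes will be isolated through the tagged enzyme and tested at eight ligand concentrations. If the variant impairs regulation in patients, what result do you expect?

Model answer: Both constructs inherit the same extra sequence, and the difference under study lies between two possible translation starts. Upstream leftovers can cause the front of a protein to be omitted, probably because the later start is used. Anything encoded in the omitted stretch then disappears, while the remainder may assemble normally.

The expected result is therefore conditional. With intact subunits, the variant should show impaired regulation. If the seventeen bases favour methionine 17, however, both plasmids will mainly make the same protein, containing no residue 7. The curves could coincide, perhaps with little inhibition in either, and a harmful variant could be classified as benign. Using matched fragments offers no protection. Whether this particular leader has that effect cannot be predicted from its length.

Because a cloning remnant can turn a correct gene into a source of mostly truncated, unregulated subunit, both alleles should be rebuilt without it. Put a Kozak element immediately before the native start, preserve residue two and leave the N-terminus untagged. Add a third construct that deliberately starts at methionine 17. Each allele should yield one band about 1.8 kDa above that control, with mass spectrometry resolving any doubt. Assay all three beside enzyme alone, and interpret the variant only when both alleles are intact and wild type is clearly inhibited.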